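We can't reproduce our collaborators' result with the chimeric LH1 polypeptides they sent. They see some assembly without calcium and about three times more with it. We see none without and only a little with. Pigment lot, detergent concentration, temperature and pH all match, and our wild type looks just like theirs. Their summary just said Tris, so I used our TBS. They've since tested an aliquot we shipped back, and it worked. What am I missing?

My best bet is the salt in your TBS. It usually contains about 150 mM NaCl, whereas their "Tris" may have had none. Even a third of that can push a marginal chimera's calcium-free assembly below detection and lower its yield with calcium, making calcium look essential when it only helps. Wild type tolerates higher ionic strength, so it does not clear your buffer, and the returned aliquot shows that your peptides are sound.

Keep the ionic strength near 0.02 M by making 50 mM Tris, pH 8.5, from 435 mg Tris base and 221 mg Tris hydrochloride per 100 mL. If your shared pH differs, change the ratio rather than back-titrating, which adds ions. Run the chimera in that, in the same buffer plus 150 mM NaCl, and in your TBS, each with and without 5 mM calcium chloride. Make the detergent stocks in the matching buffers too, or you will carry salt back in. If plain Tris restores assembly and NaCl suppresses it, you have your answer. If only TBS fails, check its recipe for extras such as EDTA or Tween.

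Meanwhile, ask for their exact recipe, including the calcium concentration and the temperature at which they set the pH, since Tris rises by about 0.6 units between 25 and 4 °C.

Should plain Tris fail too, swap buffers with them and compare how you dissolve the peptides, the order of additions and the chilling time. A chimera can dissolve incompletely under conditions that suit wild type.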